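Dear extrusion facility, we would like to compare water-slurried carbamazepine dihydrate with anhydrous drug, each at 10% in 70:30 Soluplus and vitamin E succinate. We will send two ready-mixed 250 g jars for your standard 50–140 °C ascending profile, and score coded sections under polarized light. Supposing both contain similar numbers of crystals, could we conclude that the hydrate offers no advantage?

With ready-mixed jars, the difference you want to test has to survive the journey to the place where the polymer melts. If a short-lived difference fades before it can act, two treatments become the same treatment.

The hydrate's advantage probably lies in the disorder left by water loss at 40–80 °C. Near 85–90 °C it recrystallizes, with the carrier not yet fluid enough to take it in. Both jars would thus deliver anhydrous crystals to the melt. A tie is what we would expect, and it could lead you to abandon a useful starting material.

For a fair test, please send the drugs separately from the excipients. We will melt the polymer and plasticizer at 140 °C, cool the melt in zones set to 60 °C, and introduce each drug just ahead of a 90° kneading block. Both runs will use 6 g/min dry throughput and 200 rpm, with the hydrate feed corrected for its water. Pack the dihydrate so that it stays fully hydrated until it reaches that port, since anhydrous crystals seed recrystallization.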